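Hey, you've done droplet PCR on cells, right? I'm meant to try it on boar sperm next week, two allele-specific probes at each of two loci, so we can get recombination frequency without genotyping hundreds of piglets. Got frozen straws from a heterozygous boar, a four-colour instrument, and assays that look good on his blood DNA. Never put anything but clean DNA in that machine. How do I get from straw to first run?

The main job is opening the sperm inside the droplets while keeping them whole until then. Their chromatin is disulphide crosslinked, so heat alone may not do it, and I'd make the first run a pretreatment trial.

Thaw a straw at 37°C for 30 seconds. Spin through a single-layer colloid or Percoll gradient to remove yolk and somatic cells, wash twice in PBS and count. As starting points, try 0, 1, 5 and 20 mM DTT for 20 minutes at room temperature, then wash and check that heads remain single and intact.

Load about 1,000 sperm per 20,000 droplets, mixing just before pipetting. Use 95°C for 10 minutes, then your usual cycling with 45 cycles. Include blood DNA, a blank and the final supernatant to reveal free DNA. Choose the treatment giving the most droplets with exactly one allele per locus, with alleles near 50:50. If all are poor, try adding a little heparin to the DTT, washing well because it inhibits PCR. Sorting single sperm into plates for alkaline DTT lysis is the fallback.

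PCR mix can lyse fragile cells before partitioning, separating the loci, though treated sperm may well tolerate it. If single-locus droplets are common, compare 0, 10 and 20 minutes in the mix. If they increase, use gentler pretreatment or confine the sperm in wells before adding reagents, as hurrying may not be enough.

Recombination frequency is the two rarer haplotypes over all four, excluding droplets with both alleles at either locus. Two sperm with dropout can mimic a recombinant, so check that the estimate holds at half the loading. About 10,000 scored sperm gives roughly 10% relative standard error at 1 cM.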